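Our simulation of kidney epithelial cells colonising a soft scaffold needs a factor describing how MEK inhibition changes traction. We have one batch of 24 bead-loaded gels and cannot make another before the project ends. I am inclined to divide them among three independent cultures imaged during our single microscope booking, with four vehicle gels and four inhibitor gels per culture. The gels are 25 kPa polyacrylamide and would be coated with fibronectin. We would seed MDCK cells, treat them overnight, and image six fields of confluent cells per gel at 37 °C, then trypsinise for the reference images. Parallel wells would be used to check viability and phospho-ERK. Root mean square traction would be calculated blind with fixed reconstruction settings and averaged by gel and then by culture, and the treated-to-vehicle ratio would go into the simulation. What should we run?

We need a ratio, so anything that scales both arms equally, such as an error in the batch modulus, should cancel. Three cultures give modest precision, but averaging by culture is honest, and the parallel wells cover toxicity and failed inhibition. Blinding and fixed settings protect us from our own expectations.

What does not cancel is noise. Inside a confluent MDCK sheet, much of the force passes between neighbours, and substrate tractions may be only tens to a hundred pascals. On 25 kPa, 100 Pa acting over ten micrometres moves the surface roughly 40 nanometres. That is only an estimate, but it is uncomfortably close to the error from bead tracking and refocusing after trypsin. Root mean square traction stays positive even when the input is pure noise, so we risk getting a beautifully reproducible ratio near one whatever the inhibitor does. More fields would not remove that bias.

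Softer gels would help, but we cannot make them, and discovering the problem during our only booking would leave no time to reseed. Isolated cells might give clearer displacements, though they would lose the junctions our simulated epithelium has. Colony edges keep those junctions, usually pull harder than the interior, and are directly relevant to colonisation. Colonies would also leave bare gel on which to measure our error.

Colonisation ends with those edges disappearing, though, so can one ratio describe the cells both before and after closure? That deserves testing, although reasoning cannot supply the answer. In kidney epithelia, it has been observed experimentally that untreated traction can fall severalfold at closure while MEK-inhibited traction stays roughly level. The drug can then lower traction in an open sheet and appear to raise it in a closed one. The evidence is thin, but a wrong sign would undermine our simulation.

We will give each culture two vehicle and two inhibitor gels at about 80% coverage, and two of each fully closed. We will pilot seeding densities in ordinary coated wells so that all groups reach their targets with equal culture time and drug exposure. Bare regions taken through trypsinisation will estimate our noise floor. We will plot absolute traction against coverage and calculate the two ratios separately, giving the simulation a coverage-dependent factor if they differ.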